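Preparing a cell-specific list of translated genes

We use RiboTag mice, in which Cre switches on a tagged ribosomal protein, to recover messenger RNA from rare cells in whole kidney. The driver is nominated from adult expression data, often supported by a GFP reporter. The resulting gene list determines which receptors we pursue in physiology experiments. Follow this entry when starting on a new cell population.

People usually trust adult specificity, but even clean GFP reporters miss embryonic pulses that could leave ribosomes tagged throughout the kidney.

1. Inspect driver expression at each stage from oocyte through early post-implantation, because pulses are brief. Tnfrsf17 (BCMA), an adult antibody-secreting-cell marker, appears at four to eight cells, and its constitutive Cre labels the whole mouse.

2. If transcripts appear early, consider adult-induced CreERT2 with uninduced controls, since widespread recombination is possible, though unproven.

3. Before any pulldown, compare first-litter reporter tissues with those of Cre-negative siblings, because broad tagging yields a whole-kidney list.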